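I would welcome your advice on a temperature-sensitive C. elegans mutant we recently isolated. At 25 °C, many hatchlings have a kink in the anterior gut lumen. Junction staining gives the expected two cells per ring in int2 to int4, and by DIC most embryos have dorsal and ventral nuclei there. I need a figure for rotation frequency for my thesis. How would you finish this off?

I would treat rotation as still unmeasured. Cell counts do not show turning, and cells that stay left and right can still have dorsal and ventral nuclei. Your embryos could nearly all be defective, and the kink supports a defect.

Cross in a gut membrane marker and a ubiquitous membrane marker of another colour. The usual scoring window is about 395–440 minutes, but development is faster at 25 °C, so find the equivalent stage in wild type at that temperature. Begin stacks before rotation and repeat them about every eight minutes.

View each ring end-on, with the midline running from the ventral neurons to the hypodermis between the dorsal muscles. Count it as rotated only when both cell contacts have advanced the same way round and the cells sit dorsally and ventrally. Contacts remaining near the midline mean failure. Note which cell goes dorsal, since it should be the one that began on the right.

Report normal, reversed and failed rotation for each ring. Run unc-6 alongside, expecting int3 and int4 to fail almost always.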